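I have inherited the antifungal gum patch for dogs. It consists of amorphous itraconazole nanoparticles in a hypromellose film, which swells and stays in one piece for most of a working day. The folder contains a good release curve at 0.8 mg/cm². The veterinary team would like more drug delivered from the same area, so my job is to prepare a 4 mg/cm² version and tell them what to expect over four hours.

Can I promise at least the old amount? No, because this gel lingers, and extra amorphous drug could supersaturate it and precipitate before escaping. Delivery could actually shrink. That mechanism is inferred, and itraconazole may behave differently, so I need my own curves.

I will run both strengths together, plot milligrams released per cm², and time complete disintegration. If the richer patch delivers less, my first move is a matrix that breaks up sooner, perhaps hydroxypropyl starch. Swapping plasticizer or borrowing additives that help weak patches would probably leave the problem intact.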